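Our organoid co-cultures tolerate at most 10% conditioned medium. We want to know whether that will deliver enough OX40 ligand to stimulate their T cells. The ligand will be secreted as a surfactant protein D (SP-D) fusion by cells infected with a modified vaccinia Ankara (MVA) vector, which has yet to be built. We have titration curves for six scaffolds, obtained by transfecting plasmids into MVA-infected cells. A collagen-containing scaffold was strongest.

Build the best collagen-free design as a virus alongside the leader, and calculate the dose from those viruses' supernatants. The reason follows from what a titration measures.

Let D be the dilution factor giving the required, unsaturated response. Then D ≈ C × a, where C is concentration and a is activity per unit protein. The fraction of medium needed is 1/D, so your limit requires D ≥ 10.

Assuming a stays constant:

D(virus) ≈ D(screen) × C(virus)/C(screen).

Your curves say nothing about that last ratio, which can differ between designs. Collagen-containing fusions can express well from plasmids but poorly from the genome, falling behind a collagen-free fusion with a flexible linker. The screen could thus promise a dose you cannot deliver.

Infect production cells with verified, titred stocks at one multiplicity and harvest time, checking replication against empty vector. Titrate, select the reproducibly higher D, and test whether it reaches 10.

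This reversal is known for only one partner in Copenhagen vaccinia. In MVA it is plausible but untested, and your comparison will check it.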